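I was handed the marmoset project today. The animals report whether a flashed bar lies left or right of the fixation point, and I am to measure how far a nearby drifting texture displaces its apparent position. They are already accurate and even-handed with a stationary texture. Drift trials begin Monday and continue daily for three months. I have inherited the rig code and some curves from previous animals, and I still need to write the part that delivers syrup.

What counts as correct? If I use the bar's real position, honest reports lose syrup, and I teach the animals to counteract the drift. I could flip a coin for central bars, or always pay, or never pay, but misses on the other bars would still pile up on one side. Three months is ample time to learn that.

So my dividing line must sit where the bar looks centered. A raw curve midpoint won't do, since it includes side preference. I need stationary trials interleaved and a joint fit:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

I'll use x for position, λ for lapses, Φ for the cumulative normal, S_c for noise, D for common side preference and P_c for each texture's perceptual shift, pinned at zero when stationary.

The old curves give me priors, without which the line would lurch around. After one pass through the conditions, I'll update every trial and reward whichever answer matches the bar's side of the posterior mean of P_c. D stays out, so side habits remain costly.

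This isn't well proven. Before Monday I'll try recovering known shifts from simulated learners, and afterward I'll watch for daily estimates creeping toward zero.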